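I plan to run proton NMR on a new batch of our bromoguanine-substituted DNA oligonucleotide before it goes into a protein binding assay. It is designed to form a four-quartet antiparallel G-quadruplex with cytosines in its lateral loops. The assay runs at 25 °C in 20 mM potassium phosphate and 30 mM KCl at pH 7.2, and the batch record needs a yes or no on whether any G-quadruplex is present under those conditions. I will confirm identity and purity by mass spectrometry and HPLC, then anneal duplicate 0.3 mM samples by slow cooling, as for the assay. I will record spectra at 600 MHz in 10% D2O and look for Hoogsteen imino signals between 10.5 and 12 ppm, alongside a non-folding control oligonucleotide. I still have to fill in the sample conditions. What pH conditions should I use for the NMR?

The batch record asks about pH 7.2, so I would need a good reason to measure anywhere else. The usual reason for dropping to pH 6 or below is to slow imino exchange with water and sharpen the signals. That matters for exposed imino protons, but those in G-quartets are hydrogen bonded and shielded by stacking. Exchange would have to reach tens to hundreds per second to broaden them badly, whereas I expect protons in the two inner quartets to stay put for minutes or longer. Even if the outer quartets fray, about eight of the sixteen should remain well protected.

Sensitivity gives me no reason to move either. At 0.3 mM and 600 MHz, a mostly folded sample should show clear signals within tens of minutes. Several conformers would divide the intensity, but I only need to see signals in the Hoogsteen region that the control lacks, and I do not need to assign them.

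Acid could also change the answer because of the loop cytosines. With a pKa near 4.3, a free cytosine is about 0.1% protonated at pH 7.2, 2% at pH 6 and 17% at pH 5. Pairing can raise that pKa considerably, so neighbouring lateral loops could form protonated cytosine pairs that stabilise or rearrange the fold. A yes in acid might then describe a structure the protein never meets.

Nothing else in the tube should differ enough to matter. The buffer and KCl together supply roughly 65 mM potassium, against about 1 mM needed to fill three channel sites per strand. Phosphate buffers well at this pH and adds no interfering proton signals, and 10% D2O shifts the pH reading by only a few hundredths. Bromination at C8 removes the H8 signal but leaves the imino proton. A Watson-Crick hairpin or duplex would appear mainly above 12 ppm, so it is unlikely to pass for a set of quartets.

I am confident that any appreciable quadruplex population will be visible under the assay conditions. I will run both duplicates and the control at pH 7.2 only, in 20 mM potassium phosphate and 30 mM KCl at 25 °C.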